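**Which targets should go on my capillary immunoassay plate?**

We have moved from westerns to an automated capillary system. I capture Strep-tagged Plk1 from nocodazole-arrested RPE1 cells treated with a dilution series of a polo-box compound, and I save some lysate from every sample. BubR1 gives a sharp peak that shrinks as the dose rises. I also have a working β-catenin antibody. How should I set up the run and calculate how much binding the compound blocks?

**Best answer**

Build the run around phosphorylated PBIP1/CENP-U and add a drug-resistant bait. BubR1 binds only after Cdk1 primes it, and inhibiting Plk1 probably weakens Cdk1 activity. Anywhere from a third to upwards of half of that peak can vanish without competition, even under nocodazole plus okadaic acid. PBIP1 is primed by Plk1 itself. Skip β-catenin, because this approach doesn't cover phosphorylation-independent binding.

1. Make the resistant bait by changing a residue your compound touches. F559D suits the allosteric pocket between W410 and F559, at a little under a twofold cost in peptide affinity. Another site needs another mutation.
2. Confirm in vitro that the mutant binds phosphopeptide and resists the compound across your dose range. A mutant that cannot bind has no partners to lose.
3. Arrest, treat and process both lines together, each with its own vehicle control.
4. Make sure your antibody recognizes phosphorylated PBIP1 and that the capillary separates it from the faster form. If the peaks merge, use a gel.
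5. Integrate the two forms separately in the lysates. A steady total can hide lost priming, so shorten treatment or use lower doses if the slower peak shrinks. The mutant cannot replace this check, since it may keep priming PBIP1 when wild type cannot.
6. For each eluate, calculate R = baseline-subtracted phospho-PBIP1 area / bait area. At each dose, F = R(compound)/R(vehicle), and apparent inhibition is 1 − F.
7. Compare the lines. F should decline for wild type and remain around 1 for the mutant. Loss from a fully resistant bait is indirect or off-target.
8. If you correct for that loss, use 1 − F(wild type)/F(resistant), and label it an untested estimate that assumes the same multiplicative indirect effect in both lines.

This advice rests on little evidence, and experience differs among labs. Keep a few capillaries for BubR1 on the mutant bait to learn how large the problem is in RPE1 cells.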